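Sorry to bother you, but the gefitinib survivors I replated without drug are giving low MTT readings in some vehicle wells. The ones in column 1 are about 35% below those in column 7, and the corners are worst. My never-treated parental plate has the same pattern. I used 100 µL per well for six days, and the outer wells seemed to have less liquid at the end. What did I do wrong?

This is almost certainly evaporation from the outer wells, a very common problem in six-day assays and an easy one to fix. As water leaves, salts and other medium components concentrate and the cells grow poorly. Corners lose the most, and seeing the same pattern in your parental plate points away from anything specific to the gefitinib survivors.

Next time, put cells only in the inner 60 wells and fill the outer 36 with 200 µL of sterile PBS or water. Raise your culture volume to 150 to 200 µL and replace the medium on day three, including fresh drug or vehicle as appropriate. Check that the incubator's water pan is full, and keep the plates towards the back, unstacked. Letting them sit at room temperature for 20 to 30 minutes after seeding also helps the cells settle evenly. Spread the vehicle wells across several columns, and add the MTT in an equal volume of fresh medium so that every well gets the same concentration.

To check the fix, run a vehicle-only plate for six days and look for column means within about 10% of each other. If a gradient remains even though the volumes hold, read another plate the morning after seeding. A difference that early suggests uneven dispensing, so remix the suspension between columns. If wells are still drying, use a gas-permeable seal or put the plate in a loosely covered box with a dish of sterile water.

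Your current data may be partly usable. Exclude the whole perimeter from both plates and renormalise to interior vehicle wells, such as B7 to G7, after checking that the next ring in isn't also low. Avoid normalising to column 1, since controls reading 35% low would inflate the apparent viability of interior wells by about 50% and could make sensitive cells look tolerant. I'd treat that reanalysis as provisional and repeat it before deciding whether the survivors have regained sensitivity.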